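Slow stimulation of rat brain slices is used to test whether aging reduces the capacity to weaken synapses. That capacity develops over hours after cutting, more gradually in old tissue. Old slices look markedly deficient at four hours, yet have nearly caught up by six.

Plaque assays measure parasite survival by counting cleared patches in host cells. Some Toxoplasma mutants survive a drug but form patches days after the normal endpoint, and so go uncounted. The biology differs, but both tests mistake "not yet" for "cannot".

**Exercise**

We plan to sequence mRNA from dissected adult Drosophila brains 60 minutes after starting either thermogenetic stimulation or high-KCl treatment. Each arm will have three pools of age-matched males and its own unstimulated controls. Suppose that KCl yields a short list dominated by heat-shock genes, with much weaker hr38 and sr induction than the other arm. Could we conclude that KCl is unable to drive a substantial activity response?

**Solution**

Two responses are being judged at one moment, which confounds speed with capacity. Thermogenetic induction corresponds to the younger slices or the fast-growing parasites, and KCl induction to the latecomers. The conclusion would be unsafe, because this is just what a working KCl treatment gives at 60 minutes: roughly 2.5-fold for hr38, 1.5-fold for sr, and mostly stress genes.

For reasons still unknown, KCl induces activity genes in these brains more slowly than thermogenetic firing. Harvest the KCl arm at about 90 minutes, when its markers should approach the other arm's 60-minute levels. Use continuous 85–90 mM KCl with an equal reduction in NaCl, and lyse immediately. Judge the response against both time-matched saline and freshly dissected brains.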